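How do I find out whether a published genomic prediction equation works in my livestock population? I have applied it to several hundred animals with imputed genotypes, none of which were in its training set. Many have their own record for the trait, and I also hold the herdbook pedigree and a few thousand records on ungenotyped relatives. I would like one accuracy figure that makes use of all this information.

Treat the prediction (GEBV) as a second trait in a pedigree-based bivariate REML analysis. Accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for the trait and GEBV.

The key choice is to let the GEBV have an estimated residual variance. Zero looks logical for something calculated from DNA, yet genotype, imputation and herdbook errors can leave its estimated heritability as low as 0.4. Because some animals have both observations, estimate the residual covariance too.

Begin with the GEBV alone, fitting a mean, an animal effect and a residual. Heritability well short of one calls for an audit of parentage, sample identity and imputation. Use the single-trait variances to start the joint fit, keeping the GEBV residual off zero and requiring only positive definite matrices.

In theory, forcing independent noise into the genetic term multiplies accuracy by roughly the square root of GEBV heritability, while ignoring a positive residual covariance inflates it. Direct evidence is thin, so compare free and constrained fits yourself.

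Quote GEBV heritability and standard errors alongside the answer. With your numbers, accuracy could easily have a standard error of 0.2.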